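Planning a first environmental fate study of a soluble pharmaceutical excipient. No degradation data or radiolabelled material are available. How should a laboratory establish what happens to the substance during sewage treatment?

Start with a ready biodegradability test that measures mineralisation, and move to a treatment simulation only if it fails or you need a realistic removal figure. None of this requires a radiolabel.

1. Characterise the material. You need carbon and water content, charge, hydrolytic stability and, for a polymer, molecular weight distribution. Check data on close analogues, and estimate the influent concentration from usage.

2. Run OECD 301B (CO2 evolution) at 10 to 20 mg carbon/L with 30 mg/L domestic activated sludge solids for 28 days at 22 °C. Use at least duplicate test vessels and blanks, a benzoate reference, a toxicity control and a sterile control, and measure dissolved organic carbon (DOC) too. Reaching 60% of theoretical CO2 within the ten-day window is a pass and usually suffices. OECD 301F is a good alternative if you have a respirometer.

3. If it falls short, extend to 60 days while the curve is rising, although this won't count as a ready pass. If the toxicity control shows inhibition, use OECD 209 to choose a lower dose. A Zahn-Wellens test (OECD 302B) shows whether more biomass helps, but its DOC loss includes sorption, and its three-hour check misses anything that binds later, such as polymer fragments. For a polymer or other substance likely to sorb, measure oxygen uptake and DOC in the same sealed bottles at inherent-test sludge loading (a non-standard modification) before calling that loss biodegradation.

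4. Measure sorption separately by shaking the substance with a few g/L of sludge for several hours and analysing the liquid. Solubility doesn't exclude binding, especially for cationic polymers.

5. For removal during treatment, run OECD 303A with dosed and control units, typically at 10 to 20 mg/L DOC, six hours' hydraulic retention and a sludge age of six to ten days. Allow up to six weeks for adaptation and three weeks at plateau. Analyse effluent and waste sludge for the parent and likely products.

Develop the specific assay early, usually LC-MS or size exclusion chromatography, and check spike recovery from sludge. Commission labelled material for OECD 314B only if you need a full mass balance at realistic trace concentrations.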